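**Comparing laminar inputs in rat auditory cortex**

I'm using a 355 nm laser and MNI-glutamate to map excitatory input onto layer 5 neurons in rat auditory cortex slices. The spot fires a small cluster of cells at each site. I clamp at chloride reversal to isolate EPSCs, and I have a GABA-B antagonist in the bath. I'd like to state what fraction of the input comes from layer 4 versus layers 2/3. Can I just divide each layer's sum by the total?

The cluster of cells under your spot includes parvalbumin (PV) interneurons. They spike before their excitatory neighbors and can keep them from firing at all. Your clamp acts only on the recorded neuron, and your antagonist leaves fast inhibition intact. Because the shortfall varies by layer, your fractions may be skewed. A GABA-A blocker would bring on epileptiform activity, so silence the PV cells briefly instead.

Inject Cre-dependent eNpHR3.0 virus into PV-Cre rats 2–4 weeks ahead, and confirm that expression covers your grid. Apply full-field 593 nm light from 7 ms before to 60 ms after each pulse, bright enough to abolish evoked spikes in cell-attached PV recordings. Map every neuron with and without it. Sum EPSCs starting at 3–25 ms and subtract spontaneous rate × mean amplitude × 22 ms. Calculate your fractions from the silenced maps.

Input might rise by roughly half, but the evidence is limited to mouse somatosensory cortex and the mechanism is inferred. Measure and report your own silenced-to-control ratio for each layer.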